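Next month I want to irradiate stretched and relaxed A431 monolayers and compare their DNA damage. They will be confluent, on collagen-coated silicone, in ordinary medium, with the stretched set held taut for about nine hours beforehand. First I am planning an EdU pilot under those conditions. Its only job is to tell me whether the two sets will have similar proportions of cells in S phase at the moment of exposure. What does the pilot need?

I should run a plain comparison of stretched and relaxed cultures, prepared exactly as they will be for irradiation.

These cells and this membrane do remind me of a complication. In confluent A431 sheets, stretch can leave EdU uptake looking unchanged, while stretch with a focal adhesion kinase (FAK) inhibitor lowers it through an effect that requires adherens junctions. Reports vary from lab to lab, so if I were asking what junctional load does, I would check my cells with vehicle and inhibitor pairs and test the junctions under inhibition.

But I only need to know how many cells will be replicating when the beam comes on. That is a net outcome. Equal fractions serve me equally well whether stretch does nothing or sets off signals that cancel. Adding an inhibitor would tell me about cultures that I am never going to irradiate.

My steps will be these.

1. I will decide beforehand how large a difference in S-phase fraction would matter for the damage comparison.
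2. I will seed matched chambers together, feed them on the same schedule, and assign them at random once they are confluent.
3. I will apply the intended strain, and give both sets a short EdU pulse ending at the planned exposure time.
4. I will inspect the sheets for peeling, fix them, and count positive and total nuclei on coded images.
5. I will divide each stretched fraction by its relaxed partner's, repeat on separate days, and put a confidence interval around the ratio.

If the interval lies within my tolerance, I can treat the sets as comparable in S-phase share. If it does not, I will include EdU in the main experiment and compare damage separately in labeled and unlabeled cells. I am booking the stretcher for the two-group pilot.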